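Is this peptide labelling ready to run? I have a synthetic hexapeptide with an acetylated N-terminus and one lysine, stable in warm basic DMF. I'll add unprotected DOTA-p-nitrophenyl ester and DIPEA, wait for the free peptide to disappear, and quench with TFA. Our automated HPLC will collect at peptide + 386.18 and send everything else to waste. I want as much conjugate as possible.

Best answer: Add one check first. Your collector recognises a single mass, and losing the starting material doesn't prove that everything has reached that mass. Any salvageable variant of the product will go down the drain unnoticed.

On secondary amines, this reagent can give conjugate with one to three surplus p-nitrophenyl groups on the chelator. The cause is unknown and lysine is a primary amine, so for your peptide this is a suspicion. If it holds, your yield will drop by their share.

Before the TFA, look for later peaks spaced 121.02 above the target, or 60.5 for doubly charged ions. If there are none, carry on. Otherwise, give an aliquot the treatment that converts the secondary-amine adducts into product, 70 °C for about 3 hours. If the series collapses into intact conjugate, heat the whole batch before quenching and injecting.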